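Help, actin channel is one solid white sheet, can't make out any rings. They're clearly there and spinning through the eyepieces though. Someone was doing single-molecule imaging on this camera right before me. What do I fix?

The camera is almost certainly saturating on leftover single-molecule settings. Close the shutter first, since bright light at high EM gain ages an EMCCD.

1. Turn EM gain off, or choose the high dynamic range mode on an sCMOS.
2. Set exposure to about 20 ms, binning to 1 and illumination low.
3. Reopen the shutter and autoscale the display, because old contrast limits alone can turn everything white.
4. Adjust exposure until the brightest rings reach about two thirds of the camera's range.

If the histogram is still pinned at maximum, add a neutral density filter. If it's unsaturated but featureless, refocus on screen and check the filters in the camera path. Save the working settings as your own preset.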